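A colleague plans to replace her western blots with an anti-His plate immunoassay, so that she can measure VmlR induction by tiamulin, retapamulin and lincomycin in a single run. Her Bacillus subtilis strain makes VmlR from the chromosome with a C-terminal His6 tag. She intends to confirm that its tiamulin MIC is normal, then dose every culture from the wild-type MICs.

Clearing a strain on one drug misses losses on others. This tag spares tiamulin resistance yet cuts retapamulin resistance about eightfold and lincomycin resistance about fourfold. She should run replicated twofold MIC series on parent, tagged strain and knockout with all three drugs. Parent MIC over tagged MIC gives the cost, and tagged over knockout gives the remaining protection. Even ample protection cannot certify normal induction, so intermediate results call for comparing transcripts with the parent's at a few subinhibitory doses. If those agree, my first bet would be to keep the strain, basing doses and any mutant comparisons on it.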